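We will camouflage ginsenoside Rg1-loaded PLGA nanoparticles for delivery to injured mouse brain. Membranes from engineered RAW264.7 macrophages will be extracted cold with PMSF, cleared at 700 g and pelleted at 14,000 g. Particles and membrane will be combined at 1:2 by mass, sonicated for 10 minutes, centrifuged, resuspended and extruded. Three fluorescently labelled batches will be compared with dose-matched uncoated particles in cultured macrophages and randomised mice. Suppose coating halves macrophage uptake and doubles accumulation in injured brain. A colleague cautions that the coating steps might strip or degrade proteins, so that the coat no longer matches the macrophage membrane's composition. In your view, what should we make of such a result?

Let's ask how much damage coating could plausibly do. Sonication and extrusion break and reseal bilayers, but integral proteins stay in the lipid, and ten minutes with ordinary cooling should cause little degradation. We may lose some loosely attached proteins. To undermine the coat, we would have to lose most of its functional receptors, which is unlikely and fits poorly with both reduced uptake and improved delivery.

Could we run short of membrane? Assuming 100 nm particles, we have roughly 45 square metres of surface per gram. At about 5 mg of membrane per square metre, we need around 0.2 g per gram of particles, and we supply 2 g. Even if we lost three quarters during processing, we would have about twice what we need.

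We should also separate composition from performance. Our comparison measures the finished particles, after whatever losses occurred, so an imperfect copy of the membrane would not invalidate either difference.

We should therefore take the result at face value: the coating halves macrophage uptake and doubles particle accumulation in injured brain. The colleague's concern does not change that reading. A gel and blots comparing source membrane with coated particles would be useful if we later want to credit particular proteins.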